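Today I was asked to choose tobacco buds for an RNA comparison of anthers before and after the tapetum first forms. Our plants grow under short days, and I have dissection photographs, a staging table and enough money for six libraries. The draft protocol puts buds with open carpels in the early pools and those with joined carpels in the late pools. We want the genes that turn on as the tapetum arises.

My early pools would probably contain tapetum already, blunting the contrast we want. Carpels stay open for around two days after the inner tapetum appears under short days, whatever the table suggests. That timing is thinly documented, so I will check it here first. I will section spare buds, record fusion, inner tapetum and outer tapetum independently in each, and plot them against pistil length measured in those sections. Then I will pool by lengths safely below and above the inner tapetum's appearance, fixing one anther per collected bud to verify its assignment.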